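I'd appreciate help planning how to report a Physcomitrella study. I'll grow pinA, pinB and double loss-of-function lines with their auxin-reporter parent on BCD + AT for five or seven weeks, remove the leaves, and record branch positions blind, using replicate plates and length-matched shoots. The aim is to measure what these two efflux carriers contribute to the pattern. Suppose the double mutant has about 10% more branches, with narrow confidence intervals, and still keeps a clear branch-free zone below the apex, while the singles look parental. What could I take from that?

Let's put the parent beside the double mutant and ask what else differs. The reporter background and medium are shared, so those largely cancel. Matching length need not match leaf number, though, and roughly 10% more axils could supply 10% more branches. We can count leaves as we strip them. That could refine the explanation of the small excess, but would hardly conceal a large effect or create a branch-free zone.

Could residual transport make us underestimate the contribution? PINC remains, but it is also in the parent, and our question concerns losing A and B. With loss-of-function alleles, that is what we measure. To hide a major role, PINC would have to take over almost completely, and nothing here suggests that. It mainly limits claims about all PIN transport.

So we can report that PINA and PINB make a small, overlapping contribution to limiting branching, with about 10% more branches per length-matched shoot when both are lost, and that neither is required for the apical branch-free zone. Parental-looking singles fit redundancy between the two. We should give branches per leaf too, and leave open which route carries the remaining inhibitory signal.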